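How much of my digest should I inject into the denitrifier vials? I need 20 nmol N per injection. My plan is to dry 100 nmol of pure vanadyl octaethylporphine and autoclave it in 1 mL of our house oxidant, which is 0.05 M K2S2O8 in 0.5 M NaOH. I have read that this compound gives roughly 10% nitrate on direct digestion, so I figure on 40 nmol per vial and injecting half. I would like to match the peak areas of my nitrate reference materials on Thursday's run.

Half of that digest would hold close to 200 nmol N, ten times your target. The 10% figure should not be carried over to your reagent. Persulfate in 0.5 M NaOH oxidizes this dried compound almost completely, even with no UV step. Poor yields are associated with less alkaline mixtures, probably because persulfate generates acid as it breaks down and exhausts the base.

Dry 10 nmol instead. At four nitrogens per molecule, that gives about 40 nmol of nitrate, and half will be about right. Autoclave it tightly capped for 55 minutes at 120°C, together with a blank, and measure nitrate by chemiluminescence before Thursday. Then use these formulas:

Yield = (nmol nitrate − nmol blank)/(4 × nmol pigment).

Injection volume in mL = 20/(measured nitrate in nmol per mL).

Account for any dilution when you adjust the pH for the bacteria. Do make that measurement, because the evidence is narrow and covers only pure standards. If the yield disappoints, check your NaOH first. For natural extracts, use UV pretreatment until your own splits show matching yields and δ15N without it.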